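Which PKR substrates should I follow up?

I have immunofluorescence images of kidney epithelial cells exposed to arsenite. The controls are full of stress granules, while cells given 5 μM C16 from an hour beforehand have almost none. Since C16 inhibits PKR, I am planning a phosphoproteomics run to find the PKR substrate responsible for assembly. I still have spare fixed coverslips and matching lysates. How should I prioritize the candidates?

First establish that PKR is involved. That C16 regimen can nearly eliminate granules while eIF2α stays phosphorylated. Like actinomycin D, it sends nuclear HuR and TIA-1 into the cytoplasm, where they may keep released mRNA soluble.

Blot your lysates for phospho-eIF2α. Stain HuR in vehicle and C16 cells, with and without arsenite, and divide each cell's mean nuclear intensity by its mean cytoplasmic intensity. A ratio below vehicle indicates relocation, a competing explanation, although its link to suppression is correlative. Rank PKR substrates only if genetic PKR depletion also removes the granules.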